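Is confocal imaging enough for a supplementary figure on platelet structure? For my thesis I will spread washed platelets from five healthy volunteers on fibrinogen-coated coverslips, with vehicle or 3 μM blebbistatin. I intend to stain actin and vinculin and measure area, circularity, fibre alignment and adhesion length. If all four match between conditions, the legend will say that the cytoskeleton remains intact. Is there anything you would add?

Best answer: The usual confocal panel would pass platelets whose cytoskeleton has loosened. In healthy human platelets on fibrinogen, 3 μM blebbistatin lowers actin intensity per bundle width, dims myosin IIA clusters and makes vinculin nanoclusters larger, with fewer localizations each. Adhesion length barely changes, and confocal morphology reveals inhibition only above about 16 μM. Partial inhibition probably weakens pulling and crosslinking while leaving enough activity for normal shape.

Your legend needs a super-resolution comparison of packing with vehicle controls.

1. Split each donor's washed platelets between vehicle and 3 μM blebbistatin. Spread them on fibrinogen for 60 minutes at 37 °C in Tyrode's HEPES with 1.8 mM CaCl2.
2. Wash, fix in 3% paraformaldehyde for 15 minutes and permeabilize. Stain all conditions together, because the readouts depend on labelling.
3. For τSTED, label actin with Star635P-phalloidin and myosin IIA with Alexa Fluor 594. Image with 20 nm pixels.
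4. Draw profiles perpendicular to the actin bundles, and divide each profile's cumulative intensity by the bundle width. Threshold the myosin clusters and take their median intensity.
5. For STORM, label vinculin with Alexa Fluor 647, postfix in 2% paraformaldehyde for 10 minutes and image in photoswitching buffer.
6. Run DBSCAN within adhesions, starting with a 17 nm radius and a 15-point minimum. Report cluster area and localization density.
7. Compare the treated and vehicle groups. These readouts have not been tested for classifying individual samples.

Lower signals could partly reflect less protein recruitment, but they flag a cytoskeletal change either way.

Put the three packing readouts beside your confocal panel. Expect lower actin and myosin signals and larger, sparser vinculin clusters in the treated group, and with that result write that shape is preserved while cytoskeletal packing is altered.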